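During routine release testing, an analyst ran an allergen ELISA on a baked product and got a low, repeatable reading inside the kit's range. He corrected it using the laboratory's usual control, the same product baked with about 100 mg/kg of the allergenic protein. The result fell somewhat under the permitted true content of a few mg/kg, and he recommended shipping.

This result could be about twofold too low. An ELISA may recover a much smaller share of a baked allergen at trace levels than at 100 mg/kg, however repeatable the readings. How widely this holds is uncertain, so he must check his own product. He should add allergen before baking at zero, half, one, two and five times the limit per finished mass, assay replicates beside the sample, and interpolate between the references on either side. Shipment should wait until the sample reads below an independently baked limit-level reference by more than the measurement uncertainty.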